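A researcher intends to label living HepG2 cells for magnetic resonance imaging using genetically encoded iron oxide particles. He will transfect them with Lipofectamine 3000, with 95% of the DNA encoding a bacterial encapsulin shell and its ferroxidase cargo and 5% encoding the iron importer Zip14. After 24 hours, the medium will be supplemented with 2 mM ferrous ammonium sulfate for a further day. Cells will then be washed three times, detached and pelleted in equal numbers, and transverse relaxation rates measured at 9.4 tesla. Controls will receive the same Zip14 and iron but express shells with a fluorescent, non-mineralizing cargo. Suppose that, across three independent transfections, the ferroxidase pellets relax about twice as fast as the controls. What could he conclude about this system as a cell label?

Your iron supply is unlikely to be limiting. Two millilitres at 2 mM contains about 220 μg, whereas a million cells storing very roughly 1 pg each need only 1 μg. Ferrous iron oxidises within minutes to hours in medium, so the effective exposure is below the nominal dose, and some precipitate may survive washing. Both groups share that background, however, so it should dilute their ratio rather than create a twofold difference.

Toxicity is worth considering with millimolar iron and an importer. But exposure lasts only a day, Zip14 is just 5% of the DNA, and HepG2 cells have substantial iron-buffering capacity. Washing also removes most detached dead cells. For damage to explain your result, it would have to be much greater with ferroxidase, which sequesters reactive iron and should, if anything, protect. Some stress is plausible, but wholesale or selective killing is unlikely, and a viability stain at harvest would quantify it.

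You could reasonably conclude that the ferroxidase-loaded shells work as a genetically encoded T2 label, doubling relaxation over matched controls, most likely through iron mineralization. That applies to iron-supplemented pellets at 9.4 tesla, while sensitivity in tissue and long-term tolerance remain to be established.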